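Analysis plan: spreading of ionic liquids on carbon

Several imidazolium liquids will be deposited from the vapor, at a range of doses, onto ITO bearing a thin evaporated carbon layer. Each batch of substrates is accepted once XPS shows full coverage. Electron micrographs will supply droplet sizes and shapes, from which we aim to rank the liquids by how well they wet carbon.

Most people would start by measuring droplets, trusting the earlier XPS. However, these liquids can push carbon aside and end up on ITO. We will therefore first examine each dosed sample by SEM at 20,000–100,000×, searching gaps and pinholes for ITO grains or retracted carbon. Liquids will be ranked only at a shared dose that leaves every coating intact. For 20 nm of carbon, we anticipate openings by roughly 200 monolayers, or 100 with a short-chain triflate. Those figures have only qualitative support, so our images will fix each cutoff.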